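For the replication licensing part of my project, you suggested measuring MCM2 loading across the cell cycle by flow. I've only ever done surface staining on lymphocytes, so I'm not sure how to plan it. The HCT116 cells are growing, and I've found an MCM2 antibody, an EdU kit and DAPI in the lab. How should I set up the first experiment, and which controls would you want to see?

The key difference from surface staining is that you extract soluble MCM2 before fixing, leaving only the loaded pool. Start with asynchronous, subconfluent cells, about a million per tube.

1. Pulse with 10 µM EdU for 30 minutes, trypsinize and wash.
2. Extract for 5 minutes on ice in CSK buffer (10 mM PIPES pH 7, 100 mM NaCl, 300 mM sucrose, 3 mM magnesium chloride) with 0.5% Triton and protease inhibitors.
3. Wash in PBS with 1% BSA, fix in 4% PFA for 15 minutes and wash again. Spin at about 2,000 g, as these pellets are easily lost.
4. Perform the click reaction and wash.
5. Stain for an hour with anti-MCM2, trying 1:100, 1:200 and 1:500, then a secondary spectrally separate from EdU.
6. Add 1 µg/ml DAPI and 100 µg/ml RNase. Acquire slowly, with DAPI linear, and gate singlets.

I'd want controls without primary and without EdU to set gates, single stains for compensation, and an unextracted sample.

Plotted against DNA, MCM2 should range from low to high in G1, decline through S and approach background in G2/M. If G2 stays as bright as in unextracted cells, extract for longer. Once that pattern works, CDT1 knockdown is a good biological control, and MCM2 in the earliest EdU-positive cells reports licensing at S phase entry.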